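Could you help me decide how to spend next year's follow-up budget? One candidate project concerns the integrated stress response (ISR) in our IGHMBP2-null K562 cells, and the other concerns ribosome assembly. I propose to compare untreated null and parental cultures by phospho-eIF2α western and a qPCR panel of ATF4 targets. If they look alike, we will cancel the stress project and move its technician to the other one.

That rule could cancel the project for the wrong reason. In these knockouts, both of your assays show no detectable increase even though readouts of ATF4 translation are modestly elevated.

Let a flow reporter inform the budget. Introduce mApple preceded by ATF4's two upstream open reading frames, with EGFP on its own promoter, into parental cells and independent clones. Verify that overnight 250 nM thapsigargin induces it. On four separate days, measure median mApple/EGFP after 24 hours of DMSO or the ISR inhibitor ISRIB at 500 nM, scaling to that day's parental DMSO sample.

Parental cells need ISRIB too, since they respond slightly. What counts is whether the gap between genotypes shrinks, so test the genotype-by-treatment interaction on log ratios. Restore IGHMBP2 as a TagBFP fusion alongside a TagBFP-only control. GFP falls in these knockouts, so examine the colors individually.

Keep the project in contention if an elevated ratio is not just an EGFP drop and both interventions significantly reduce the gap, which fits a mild ISR without proving one. If an inducible reporter shows no gap, fund the ribosome work.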